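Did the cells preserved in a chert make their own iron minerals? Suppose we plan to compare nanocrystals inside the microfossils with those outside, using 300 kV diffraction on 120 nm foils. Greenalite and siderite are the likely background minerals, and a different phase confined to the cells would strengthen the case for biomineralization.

Indexing immediately could invent that different phase. An inclusion diffracts at vectors g, overlapping quartz at q, and both successively at g + q. Remove q and g + q vanishes too, leaving g.

Beams can amorphize quartz, reportedly leaving greenalite and siderite diffracting in one chert or more. So expose a spare grain until quartz fades, verifying that its own reflections persist unchanged. Greenalite should show 7.2 Å and roughly 23 Å spacings, supported by X-ray spectroscopy. If the grain passes, compare cells and matrix using patterns recorded after fading.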